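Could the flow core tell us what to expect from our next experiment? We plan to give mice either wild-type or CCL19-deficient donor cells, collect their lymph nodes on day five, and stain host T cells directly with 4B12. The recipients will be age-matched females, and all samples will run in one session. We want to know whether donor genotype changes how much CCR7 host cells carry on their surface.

Your groups may differ in a molecule that binds the very protein you're measuring. Whenever something obstructs an antibody's site, the target is underestimated. HIV envelope proteins, for instance, can be plentiful yet stain feebly because a sugar chain shields the place the antibody recognizes.

We would therefore not be surprised by dimmer cells in the wild-type recipients, even with equal receptor numbers. You might wrongly take that for internalization.

Bound CCL19 can mask surface CCR7 from 4B12. Other groups' results are inconsistent, so test our prediction by splitting every sample while cold. Mock-wash half, and treat half with ice-cold 0.2 M acetic acid plus 0.5 M NaCl, piloting 15–60 seconds. Neutralize immediately, wash twice and stain both alike. If masking explains the difference, the dim group should climb to the level of the other washed group. If a gap remains, examine permeabilized staining and mRNA.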